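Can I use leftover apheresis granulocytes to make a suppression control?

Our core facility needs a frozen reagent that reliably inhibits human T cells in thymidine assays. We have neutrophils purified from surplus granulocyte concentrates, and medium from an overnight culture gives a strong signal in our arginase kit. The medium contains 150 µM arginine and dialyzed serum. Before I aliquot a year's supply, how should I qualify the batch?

Best answer: Hold off on aliquoting, because an overnight batch may increase proliferation. Neutrophils release a small, unidentified T cell stimulator within minutes. Their arginase needs roughly 48 to 72 hours of conditioning to remove enough arginine to override it. Your kit measures enzyme capacity under optimized conditions, so a strong signal does not mean that arginine is gone, or that it will run out in time once T cells are added.

Choose the harvest time first:

1. Culture neutrophils at several densities from 0.25 to 5 million/ml. Collect cell-free medium at 30 minutes and at 24, 48 and 72 hours.
2. Run every condition with and without 1 mM nor-NOHA, an arginase inhibitor, added when the neutrophils go in. Also prepare inhibitor-only and arginine-free controls.
3. Measure arginine at collection and again after T cell culture, remembering that dividing T cells consume it too. Complete suppression is plausible at around 25 µM at collection, but that is no exact cutoff.
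4. Activate T cells in each medium for 48 hours, then add labeled thymidine for 16 hours. Divide the counts by those of the same donor's activated cells in unconditioned medium. Confirm ratios above one by dye dilution.
5. Treat the inhibited arm as the available stimulation and the difference between arms as the effect of arginase.
6. Verify suppression with a second inhibitor or by adding 500 to 1,000 µM arginine. Expect rescue to exceed the control, since the stimulator is still there.

Your best candidate is a 72-hour harvest from a few million cells/ml. The sparsest cultures may not suppress even then.

These timings rest on limited evidence, and apheresis cells may behave differently, particularly if collection activates them. Let your own series decide, and compare complete serum if your users work with it, because the stimulator might simply replace a nutrient lost in dialysis.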